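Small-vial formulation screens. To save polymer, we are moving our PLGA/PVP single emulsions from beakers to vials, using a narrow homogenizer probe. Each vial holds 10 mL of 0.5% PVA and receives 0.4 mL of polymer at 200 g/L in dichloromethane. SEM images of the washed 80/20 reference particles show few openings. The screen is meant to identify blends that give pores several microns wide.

1. Reduce each dose to 0.20 mL before screening blends. The rule is bath volume × 0.02. Our present dose is 4% v/v, and 80/20 particles lose most visible pores from about 3%, so a screen run there could reject useful blends.
2. Do not drop to 0.10 mL to keep the solvent fully soluble. Water saturates at around 1–1.5% dichloromethane, but micron-scale pores need about 2–2.5%. At 1%, expect them to stay submicron.
3. Dispense with a gastight glass syringe. In these vials, an extra 0.10 mL takes you from the target to beyond the window.
4. Run the reference blend at 0.15, 0.20, 0.25 and 0.30 mL. The window is only thinly documented, and a new probe or vessel changes mixing and evaporation.
5. Evaporate overnight, freeze-dry, wash, and image several particles per vial. Read the series together, since fine pores alone cannot distinguish excess oil from a shortage.
6. Fix the best dose, then screen from 70/30 toward 40/60 PLGA/PVP. With the ratio right, more PVP should give wider pores.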